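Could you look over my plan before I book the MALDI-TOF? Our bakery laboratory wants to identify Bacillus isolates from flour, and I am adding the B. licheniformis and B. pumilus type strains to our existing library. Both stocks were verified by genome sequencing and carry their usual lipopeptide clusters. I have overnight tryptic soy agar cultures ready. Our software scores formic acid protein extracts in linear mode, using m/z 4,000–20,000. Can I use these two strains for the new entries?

Rejecting these strains over their lipopeptides would cost you two suitable references. Both can lack their signature products, lichenysin and pumilacidin, despite having the clusters. That matters for metabolite libraries, where you would need measurements of each strain and a known producer alongside.

Your scoring window starts at 4,000, far above those compounds near 1,000–1,150. It captures abundant cellular proteins, many of them ribosomal, which are present whether or not lipopeptides are made. Go ahead with your usual procedure.

1. Check that the cultures are pure, and use young growth, since sporulation changes the fingerprint.

2. Prepare the formic acid extracts exactly as you will for the flour isolates.

3. Calibrate, collect the replicates your software requires, and discard poor spectra before building each entry.

4. Test each entry with a fresh, independently prepared culture.

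5. Identify the unknowns using your validated score thresholds, reporting a species group where close relatives score alike.

You do not need a lipopeptide producer, extra media or supernatant spectra for this job, so book the instrument.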